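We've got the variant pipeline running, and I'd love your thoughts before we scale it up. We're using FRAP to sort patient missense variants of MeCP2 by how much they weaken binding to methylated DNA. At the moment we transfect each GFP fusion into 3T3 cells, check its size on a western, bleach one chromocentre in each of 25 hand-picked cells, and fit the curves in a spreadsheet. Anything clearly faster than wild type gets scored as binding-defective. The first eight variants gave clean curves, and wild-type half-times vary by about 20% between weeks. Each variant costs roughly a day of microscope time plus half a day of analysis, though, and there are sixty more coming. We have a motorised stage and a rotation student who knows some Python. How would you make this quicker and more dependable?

I'd screen with still images first, since weak binders shift from chromocentres into the nucleoplasm. Transfect in glass-bottom 96-well plates, image live with Hoechst using the stage, and have your student segment on Hoechst and calculate chromocentre-to-nucleoplasm GFP ratios. Validate this against your eight finished variants.

Include wild type and a binding-defective control such as R106W on every plate. Compare cells of matched brightness, normalise to same-day wild type, and set cutoffs from three independent transfections.

Reserve FRAP for borderline or normally localised variants, where enrichment can hide faster exchange, plus a few hits. Script the cell selection and fitting to save time and reduce bias.

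Score hits as "reduced chromatin retention", since losing a protein partner could also speed recovery. Keep westerns for hits, because free GFP mimics weak binding, and confirm key variants with methylated versus unmethylated DNA gel shifts. If a fast variant binds DNA normally, check partner binding by co-IP alongside wild type.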